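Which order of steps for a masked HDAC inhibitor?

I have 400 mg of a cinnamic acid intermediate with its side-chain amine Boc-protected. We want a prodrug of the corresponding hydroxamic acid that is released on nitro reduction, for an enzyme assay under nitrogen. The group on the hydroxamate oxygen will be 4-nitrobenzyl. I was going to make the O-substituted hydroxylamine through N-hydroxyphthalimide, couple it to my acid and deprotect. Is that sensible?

Whether this route works depends on the O-substituted hydroxylamine surviving long enough to couple, and that depends on the group it carries. Yours carries 4-nitrobenzyl, which gives a serviceable reagent, so go ahead.

The troublesome member of this family is O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine. It is so unstable that its prodrugs are better made by preparing the N-protected hydroxamic acid and alkylating that with the chloromethyl nitroimidazole, using sodium hydride in cold DMF. Your target contains no nitroimidazole, and coupling has the advantage of guaranteeing attachment through oxygen.

Alkylate N-hydroxyphthalimide with 4-nitrobenzyl bromide and release the alkoxyamine with hydrazine, or simply buy its hydrochloride. Couple it to your acid with PyBOP and triethylamine in THF, allowing an extra equivalent of base for the salt. Expect roughly 60–90%. Then remove the Boc group with trifluoroacetic acid and triisopropylsilane in dichloromethane, and purify.

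Before the assay, check by HPLC for free hydroxamic acid, which could be mistaken for drug released by the enzyme.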